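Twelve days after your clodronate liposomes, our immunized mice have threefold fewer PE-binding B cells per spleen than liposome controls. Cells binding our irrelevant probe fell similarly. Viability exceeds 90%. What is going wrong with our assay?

Probably nothing is wrong with your assay. Since irrelevant-probe binders fell equally, the likeliest explanation is fewer B cells overall, which clodronate can cause even twelve days after dosing. High viability doesn't exclude this, because cells lost earlier have already been cleared.

- This loss varies between labs, so check total B cells per spleen. If they are down, compare PE binders per million B cells and report the overall loss separately. Unchanged frequency suggests general loss rather than failed priming.
- If you enrich, compare counts before and after the column. Normal starting counts would implicate recovery, so filter samples and match column loads.
- If B cell totals and recovery are normal, check staining by using equal cell numbers and one probe mix.

Next time, include unimmunized clodronate and control liposome groups to confirm that PE binders shrink in step with the pool, and count follicular and marginal zone B cells separately. If B cell loss confounds your question, allow longer recovery and recheck totals, or consider CD169-DTR depletion.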